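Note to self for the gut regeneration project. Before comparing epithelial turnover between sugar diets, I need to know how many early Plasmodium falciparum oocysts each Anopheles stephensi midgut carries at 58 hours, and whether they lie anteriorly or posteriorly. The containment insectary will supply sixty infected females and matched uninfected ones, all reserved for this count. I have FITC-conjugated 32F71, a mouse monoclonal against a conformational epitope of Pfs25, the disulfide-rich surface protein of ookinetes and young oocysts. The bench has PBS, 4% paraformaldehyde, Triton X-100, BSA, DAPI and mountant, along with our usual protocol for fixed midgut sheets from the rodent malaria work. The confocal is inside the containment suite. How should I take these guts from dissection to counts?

The default is to open, fix, permeabilise and stain the guts as in the rodent work. That assumes 32F71 recognises Pfs25 after paraformaldehyde, which a protocol developed for another parasite cannot establish. Formaldehyde leaves disulfides intact, and many conformational epitopes survive it, but it also modifies and crosslinks side chains. If this epitope is affected, infected guts could look lightly infected or blank, and uninfected controls would not reveal the loss. Failure is only a possibility, but it could consume all sixty females.

Fixing first would be worth that risk if something required it. Pfs25 is on the surface, and oocysts lie on the outer face of the epithelium, so permeabilisation should be unnecessary. The antibody is directly labelled, the confocal is inside containment, and these guts are needed for no other stain. The remaining objection is that the basal lamina could exclude antibody from unfixed tissue. From general knowledge of this system, young oocysts are accessible to surface staining in fresh guts, so this seems the smaller risk. Intact guts also preserve orientation and keep antibody away from parasite remnants in the lumen.

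The plan is therefore to stain unfixed. Dissect into cold PBS in small batches centred on 58 hours, alternating infected and uninfected females and leaving the foregut stump and Malpighian tubules as landmarks. Incubate for about 30 to 45 minutes, cold and dark, in antibody diluted in PBS with BSA, omitting Triton. Wash three times, mount in PBS under a supported coverslip and image promptly. Take the first few infected and uninfected guts through to the microscope before dissecting the rest, confirming bright parasite outlines against the background and adjusting the dilution if needed.

Collect tiled stacks of both walls, turning the gut over if residual blood obscures the far side. Count rounded, rim-stained bodies on the basal surface, using criteria that reject the autofluorescence in uninfected guts, and record each position as a fraction of midgut length. With reasonable confidence, this should give both number and distribution without depending on fixation.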